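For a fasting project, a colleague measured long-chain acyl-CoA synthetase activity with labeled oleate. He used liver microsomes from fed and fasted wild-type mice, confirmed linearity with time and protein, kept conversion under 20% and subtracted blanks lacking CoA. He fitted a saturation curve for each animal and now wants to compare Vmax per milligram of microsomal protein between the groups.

His analysis can go ahead. Clean curves can conceal a roughly tenfold activity loss when a recombinant ACSL carries a C-terminal tag. That effect is not consistent across laboratories, and users of such constructs should check them against N-terminally tagged and untagged versions. These microsomes, however, come from wild-type animals, so the enzymes have their natural C-termini and need no construct controls. He should compare the fitted values with each mouse as one replicate, reporting the difference in total microsomal activity with its confidence interval.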